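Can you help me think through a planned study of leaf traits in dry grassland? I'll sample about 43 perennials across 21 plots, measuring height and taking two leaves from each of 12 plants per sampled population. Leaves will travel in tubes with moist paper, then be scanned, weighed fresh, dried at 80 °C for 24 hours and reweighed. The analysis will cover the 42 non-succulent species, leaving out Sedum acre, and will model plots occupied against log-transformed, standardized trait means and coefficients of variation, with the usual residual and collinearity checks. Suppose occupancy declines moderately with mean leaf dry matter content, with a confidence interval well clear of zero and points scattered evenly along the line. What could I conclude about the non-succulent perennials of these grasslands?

Leaf dry matter content is dry mass divided by water-saturated fresh mass, so the first question is whether either weighing could create a trend. Leaves that retain water after drying would give falsely high values. That is a real possibility for succulents, but Sedum acre is excluded, and 24 hours at 80 °C is ample for ordinary grass and forb leaves.

Fresh mass could vary with how fully leaves rehydrate in transit. Closed tubes with moist paper limit water loss and bring leaves towards saturation, and a remaining error of roughly 5% would shift a value of 300 mg/g by only about 15 mg/g. Grassland species commonly span something like 150 to 450 mg/g. The error would have to be much larger, and aligned with occupancy, to produce the slope.

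Ancestry also deserves thought, since grasses tend to have higher dry matter content than many forbs, and a contrast between two groups can resemble a continuous trend. Points spread evenly along the line give no suggestion of separate clusters or a few influential species. Related species may still be partly non-independent, but the interval would have to widen considerably to reach zero.

The result would support the conclusion that, among the sampled non-succulent perennials of these grasslands, species with higher mean leaf dry matter content occupy moderately fewer of the 21 plots, with the other modelled traits held constant. The coefficient describes the change in occupancy, on the model's scale, per standard deviation of log dry matter content. This is consistent with species that have softer, more resource-acquisitive leaves being more widespread here than those with tough, conservative leaves. It remains an association across species, so it does not establish that the trait itself restricts distribution, and it does not extend to succulents or other habitats.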